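## Guides that are weak with a nuclease can work in nickase pairs

A guide that gives poor knockout with a high-specificity Cas9 nuclease, such as eSpCas9(1.1), can work well with the matching D10A nickase and a partner guide that nicks the opposite strand. A weak guide whose spacer is 21 nt instead of the usual 20 can even belong to the best pair, and a 17-nt guide with only background nuclease activity can support paired knockout. Screening guides singly with the nuclease and pairing only the winners therefore discards useful guides.

One untested explanation is that unusual spacers mainly impair RuvC, the cutting domain already disabled in D10A nickases. Alternatively, a strong partner may compensate for the weak guide.

## Screen pairs with the nickase

Rank pairs by knockout with the nickase you will use. This finds good pairs containing weak guides, although it has not been compared with pairing nuclease winners as a selection strategy.

1. Use eSpCas9(1.1)-D10A when specificity matters, though off-target cutting can persist. If one guide is 17 nt, use Sniper-Cas9-D10A. Compared with eSpCas9(1.1)-D10A, it tolerates that truncation better but is less specific with full-length guides.
2. Place guides on opposite strands with their PAMs facing outward. Practical experience supports spacings up to about 100 bp.
3. Keep weak candidates, including those with spacers of 17 to 21 nt. Where possible, give each a strong partner, meaning one that cuts well with the nuclease.

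## Before dropping a weak guide

Test it with the nickase and a strong partner. Compare against the weak guide with nuclease, each guide alone with nickase, a non-targeting control and a working pair, keeping total DNA constant. If the new pair clearly beats the weak guide's nuclease result and both single nicks, keep it and rank it against other pairs. This shows rescue without identifying its cause. Otherwise, try another partner, Sniper-Cas9-D10A or ordinary D10A, then redesign. If the working pair also fails, troubleshoot the assay first.

## Where rescue holds

Rescue is established in plasmid-transfected human cell lines at a few targets, most broadly for eSpCas9(1.1). Do not assume it extends to two weak guides together, H840A nickases or other delivery methods. Nickases made from SpCas9-HF1, evoCas9 and xCas9-3.7 give weaker pairs than ordinary D10A.

Replace guides that are not expressed or whose target or PAM is missing. If your final editor is the nuclease, screen with it and drop weak guides. If you will edit with paired D10A nickases, choose by pair activity.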